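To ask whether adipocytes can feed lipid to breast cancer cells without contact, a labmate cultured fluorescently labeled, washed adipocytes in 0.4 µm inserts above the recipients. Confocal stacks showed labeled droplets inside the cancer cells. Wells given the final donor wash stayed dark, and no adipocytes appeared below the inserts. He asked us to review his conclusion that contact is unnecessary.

Images like these arise when donors release lipid in a form that crosses the pores and enters the cells below. Inserts can mislead when recipients stay dark, because the membrane may have held back large vesicles or droplets. Here the recipients took up label, so enough carrier passed to answer his question. The wash control argues against carryover, and the stacks establish internalization. His conclusion stands, and he can report contact-independent transfer from the insert experiment as performed.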